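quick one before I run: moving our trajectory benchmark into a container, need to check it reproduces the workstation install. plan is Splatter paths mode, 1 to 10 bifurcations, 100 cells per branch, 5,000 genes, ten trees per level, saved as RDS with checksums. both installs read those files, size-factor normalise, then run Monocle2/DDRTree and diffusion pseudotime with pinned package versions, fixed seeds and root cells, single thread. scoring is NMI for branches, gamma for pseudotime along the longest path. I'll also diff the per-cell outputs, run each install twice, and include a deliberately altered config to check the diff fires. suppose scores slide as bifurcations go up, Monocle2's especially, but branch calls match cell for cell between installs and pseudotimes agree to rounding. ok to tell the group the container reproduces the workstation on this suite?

I want to separate how well these methods recover a tree from whether two installs give the same answer. Ten levels with ten trees each make 100 datasets. If each bifurcation adds two branches, they span roughly 300 to 2,100 cells. The largest expression matrix then holds about ten million values, or roughly 80 MB, and a cell-by-cell distance matrix takes about 35 MB. Even with working copies, an ordinary container is unlikely to run out of memory, and a killed job would leave missing outputs.

Could the sliding scores undermine the comparison? Cells per branch stay fixed, so sampling does not thin out, but around twenty branches are much harder to separate than three in a low-dimensional embedding. DDRTree could easily merge some, which would plausibly explain Monocle2's decline. Scores near their floor might agree by accident, but you are comparing individual cells, and thousands of matching pseudotimes would hardly be a coincidence. The simpler trees also test agreement where the methods perform better.

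I also wonder about numerical libraries, which can differ despite pinned packages. Rounding differences start at roughly one part in 10¹⁶, although iteration can amplify them enough to flip a nearly tied tree edge. That would show up as changed branch calls or shifted pseudotimes, and your supposed result has neither. Checksummed inputs exclude differences in simulation, while fixed seeds, fixed roots and single threading remove the main sources of run-to-run variation, which the repeat runs check directly. Finally, a diff that could never fail would give false reassurance, but the altered configuration tests for that.

None of these risks survives, so I would go ahead as planned. If the repeats agree, the altered configuration triggers the diff and the outputs match as described, I am very confident you can tell the group that the container reproduces the workstation on this suite. The declining scores belong to the methods on these simulations and do not weaken that statement.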